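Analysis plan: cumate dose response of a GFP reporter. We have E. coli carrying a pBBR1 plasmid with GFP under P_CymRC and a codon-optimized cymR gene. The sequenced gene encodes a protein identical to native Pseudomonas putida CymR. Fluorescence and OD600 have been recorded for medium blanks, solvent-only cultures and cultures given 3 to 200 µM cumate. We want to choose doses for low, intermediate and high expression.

The usual approach is to titrate the circuit as built, which falls short when P_CymRC comes with the evolved repressor CymR^AM. Its S110G and A171V substitutions raise uninduced expression and narrow the graded range on pBBR1, even in E. coli. Our repressor already has the wild-type Ser110 and Ala171, so there is nothing to revert.

We will therefore proceed as usual. We will divide blank-subtracted fluorescence by blank-subtracted OD600, plot this against dose alongside the solvent control, and choose three doses spanning the rising part of the curve.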